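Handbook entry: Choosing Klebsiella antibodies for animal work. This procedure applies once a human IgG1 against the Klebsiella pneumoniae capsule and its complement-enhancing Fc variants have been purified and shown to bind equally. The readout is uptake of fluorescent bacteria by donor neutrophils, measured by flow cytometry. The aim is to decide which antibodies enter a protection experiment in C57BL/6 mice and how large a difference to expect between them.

1. Screen in 2.5% C57BL/6 serum alongside 2.5% IgG/IgM-depleted human serum. A parent that looks inactive with human complement may work with mouse complement and protect mice. Raise the mouse serum concentration only if a positive control barely exceeds background.
2. Give each serum no-antibody and irrelevant IgG1 controls, and repeat every candidate in heated serum (56°C, 30 minutes). Heating reveals which uptake needs complement.
3. Titrate twofold from 8 µg/mL, because single concentrations hide potency differences. Opsonize for 20 minutes at 37°C, add one neutrophil per ten bacteria, shake for 30 minutes, and fix. Confirm internalization confocally, since attached bacteria also fluoresce.
4. Within each serum, divide the parent concentration by the variant concentration giving equal uptake. Keep raw fluorescence, because normalizing hides the parent's change between sera.
5. Choose animal candidates from the mouse curves, since the recipient supplies the complement. Confirm clinical promise in 5% normal human serum.
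6. Test the parent in mice at the variant's dose and threefold higher. The evidence rests on one pneumococcal antibody family, so Klebsiella needs this check.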